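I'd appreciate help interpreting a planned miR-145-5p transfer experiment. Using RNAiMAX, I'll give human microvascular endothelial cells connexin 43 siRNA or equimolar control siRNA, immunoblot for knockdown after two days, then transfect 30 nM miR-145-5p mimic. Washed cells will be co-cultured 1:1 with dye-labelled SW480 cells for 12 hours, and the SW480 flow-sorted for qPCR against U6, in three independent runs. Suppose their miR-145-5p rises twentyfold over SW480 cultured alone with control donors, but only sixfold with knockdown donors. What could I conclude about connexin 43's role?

After subtracting baseline, the SW480 gain 19 units of miR-145-5p with control donors and five with knockdown donors, a reduction of roughly 75%.

Could the earlier siRNA transfection simply have left the donors taking up less mimic? Loading would have to be roughly fourfold lower in the knockdown cells specifically. Both groups receive the same reagent and siRNA dose on the same schedule, so any effect of prior transfection is shared. Lipid complexes also enter mainly by endocytosis, which does not require connexin channels. Unequal loading is therefore an unlikely explanation for a difference this large.

With knockdown confirmed on the blot and the effect consistent across the three runs, you could conclude that endothelial connexin 43 promotes miR-145-5p transfer to SW480 cells and is needed for most of the rise under these conditions. That fits passage through gap junctions, although knockdown removes the protein's adhesive functions too. The remaining sixfold rise could reflect residual connexin 43 or other routes, such as vesicles, but connexin 43 would be a major contributor to transfer.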